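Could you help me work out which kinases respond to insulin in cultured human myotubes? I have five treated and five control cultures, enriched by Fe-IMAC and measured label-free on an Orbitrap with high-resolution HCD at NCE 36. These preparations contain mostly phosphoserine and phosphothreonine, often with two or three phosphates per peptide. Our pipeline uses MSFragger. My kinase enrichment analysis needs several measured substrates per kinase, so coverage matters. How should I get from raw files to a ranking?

Search phosphate solely as labile mass offsets, with no variable phosphorylation, even for your multiply phosphorylated peptides. Your ranking can only use substrates that the search identifies.

At your collision energy, most phosphates fall off, so the usual variable-modification search looks for fragments that are largely missing. An offset accounts for the extra precursor mass while matching the stripped fragments. A hybrid of the two sounds safer, and does about as well near NCE 25, but here its intact-phosphate candidates contribute little. Expect offsets alone to match around 15% more spectra than a hybrid, and about a third more than the usual search.

1. Take phosphate off the variable modification list and enable labile mode.
2. Enter 0, 79.96633, 159.93266 and 239.89899 as offsets on S, T and Y. The last two cover your doubly and triply modified peptides.
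3. Switch on delta mass localization, with −18.01056 as the fragment remainder left by phosphoric acid loss. Enter no diagnostic or peptide remainder ions.
4. Retain neutral loss removal, because losing water produces the same shift.
5. Have mass shifts reported as variable modifications, run Percolator and apply a 1% FDR filter.
6. Run PTMProphet in lability mode, since a summed offset cannot place individual sites. Leave out its phosphoric acid neutral loss so that water losses are not taken as site evidence.
7. Examine a handful of new matches for credible backbone and remainder ions.
8. Quantify the confidently localized sites, normalize, and estimate the insulin effect across cultures. Rank kinases by the changes in their annotated substrates, using your quantified sites as the background.

The expected gains rest on little data and concern identifications, not localization accuracy. Many added spectra will repeat known peptides, so compare usable site counts with a standard search on a couple of files, and report how many substrates support each kinase.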